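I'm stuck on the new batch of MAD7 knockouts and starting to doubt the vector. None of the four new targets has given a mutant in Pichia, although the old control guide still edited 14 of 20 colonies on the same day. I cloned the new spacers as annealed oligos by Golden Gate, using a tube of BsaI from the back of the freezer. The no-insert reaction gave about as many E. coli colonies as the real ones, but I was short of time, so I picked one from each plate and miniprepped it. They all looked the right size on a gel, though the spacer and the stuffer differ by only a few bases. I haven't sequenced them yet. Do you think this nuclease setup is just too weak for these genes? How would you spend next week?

I doubt the nuclease is too weak. Your control edited 70% of colonies, and the equal colony count on the no-insert plate suggests that your four minipreps are probably the parent vector, still carrying the stuffer. Your gel couldn't have shown the difference.

The likely causes, in order, are these:

- The old BsaI has lost activity, leaving uncut vector to transform. Use a new tube and fresh ligase buffer.
- The oligos didn't anneal or have the wrong overhangs, so the stuffer went back in. Check them against the map, and confirm that BsaI is the right enzyme for this vector.
- The reaction lacked a final digestion, so religated parent survived. Add that step to the program.

On Monday, send all four minipreps for sequencing across the spacer and order new BsaI. Digest the parent with old and new enzyme, beside an uncut lane. If the old tube leaves it supercoiled, you have your explanation.

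On Tuesday, reclone. Anneal the oligos at 10 µM by heating to 95 °C and cooling slowly, dilute 1:100, and use 1 µL with about 75 ng of vector. Run 25 cycles of 37 °C and 16 °C, five minutes each, then digest for another 30 minutes with extra BsaI and heat inactivate. You want at least ten times more colonies than on the no-insert plate. If background persists, gel purify the cut backbone and ligate conventionally.

On Wednesday, screen eight colonies per guide by PCR, using the top spacer oligo and a reverse vector primer, with the parent as a negative control. Miniprep and sequence two positives each on Thursday, then transform Pichia alongside the control guide once the reads are back. Your original plates may also hold correct clones, so screen those while you wait.

Only if a verified plasmid fails would I check the PAM and target in your strain and try two more guides for that gene.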